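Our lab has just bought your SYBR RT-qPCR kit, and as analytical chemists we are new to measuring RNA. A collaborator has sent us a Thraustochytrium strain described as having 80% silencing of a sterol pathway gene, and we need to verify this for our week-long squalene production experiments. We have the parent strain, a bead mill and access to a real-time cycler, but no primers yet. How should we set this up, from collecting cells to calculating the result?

Compare the silenced strain with its parent under your actual production conditions, sampling throughout the week. Hairpin silencing tends to fade with culture age in the related Schizochytrium and may do so in your strain, so an early 80% need not hold on day 7. Grow three independent flasks of each and sample on, say, days 1, 3, 5 and 7. Pellet 1 to 2 mL, remove the medium, freeze immediately in liquid nitrogen and store at −80°C.

Ask your collaborator for the target sequence, the region used for silencing and the conditions and culture age that gave 80%. Use Primer3 to design two primer pairs outside that region, with melting temperatures near 60°C and products of 80 to 150 bp. Do the same for three candidate reference genes, such as actin, EF1α and tubulin, and keep the two steadiest across strains and days.

Using gloves and RNase-free plastics, add 1 mL of TRIzol-type reagent to up to 50 mg of frozen pellet. Mill with 0.5 mm beads for three 30-second bursts, cooling between them. Remove any oil layer, finish the extraction and treat with DNase. Look for A260/A280 near 2.0 and sharp ribosomal bands on a gel.

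For a two-step kit, reverse transcribe 500 ng of RNA, dilute tenfold and use 2 µL per 20 µL reaction. For a one-step kit, add about 10 to 50 ng of RNA directly. Typical conditions are 300 nM primers and 40 cycles of 95°C for 15 seconds and 60°C for 30 to 60 seconds, but the kit insert takes precedence. Run triplicate wells, plus controls without template and without reverse transcriptase. First validate each pair with a five-point dilution series, aiming for 90 to 110% efficiency and one melt peak.

For each sample, subtract the mean reference Cq from the target Cq to get ΔCq. Subtract the parent's mean ΔCq for that day to get ΔΔCq. Percent silencing is 100 × (1 − 2^(−ΔΔCq)), so 80% corresponds to about 2.3 cycles. Do statistics on ΔCq, treating flasks as the replicates, and report each day separately.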